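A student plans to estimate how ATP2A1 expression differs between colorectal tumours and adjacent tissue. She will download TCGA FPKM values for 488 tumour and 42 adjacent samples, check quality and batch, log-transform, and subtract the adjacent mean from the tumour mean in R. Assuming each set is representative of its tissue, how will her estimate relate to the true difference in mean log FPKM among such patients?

The unequal group sizes are the first thing to examine. A sample mean is centred on its population mean whether it comes from 42 representative samples or 488, so the difference between the two means is also correctly centred. Imbalance affects precision. With a similar standard deviation in both tissues, the standard error is that deviation multiplied by the square root of (1/488 + 1/42), or about 0.16 standard deviations, mostly contributed by the adjacent set. Discarding tumours to balance the groups would only add noise.

Collection, extraction and library preparation can also alter measured abundance. To bias this comparison, their effects would have to differ systematically between tissues. Representative sets and the planned quality and batch checks leave little reason to expect that. FPKM depends on the rest of the transcriptome, but this is already part of the quantity being estimated.

The log transformation has a side effect if a constant is added to handle zeros. ATP2A1 is mainly a fast skeletal muscle gene and is likely to be low in colon, so adding 1 could appreciably compress the difference relative to a pure log ratio. The constant should therefore be stated, with the estimate and the true difference defined on the same scale.

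On that scale, her estimate should be unbiased for the true difference in mean log FPKM, with a 95% margin of roughly a third of a between-sample standard deviation. The 42 adjacent samples limit its precision, but the imbalance pushes it neither up nor down.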